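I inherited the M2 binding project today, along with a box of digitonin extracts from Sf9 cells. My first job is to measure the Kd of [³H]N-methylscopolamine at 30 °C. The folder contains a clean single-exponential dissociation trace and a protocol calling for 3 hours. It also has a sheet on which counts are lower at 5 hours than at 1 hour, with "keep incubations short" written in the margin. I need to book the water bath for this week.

Counts like these arise when sites fill quickly and then, apparently, drift toward lower affinity. In this preparation, binding peaks around 20 minutes and settles at a nonzero level from 9 to 21 hours. The dissociation trace cannot rule that out, and a 3-hour reading would be too high.

I will book the bath overnight and aim for 15 hours. First I will follow concentrations below, near, and above 10 nM through 21 hours. If the 9-, 15-, and 21-hour values agree, I will use 15. If they keep falling, I will suspect inactivation.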